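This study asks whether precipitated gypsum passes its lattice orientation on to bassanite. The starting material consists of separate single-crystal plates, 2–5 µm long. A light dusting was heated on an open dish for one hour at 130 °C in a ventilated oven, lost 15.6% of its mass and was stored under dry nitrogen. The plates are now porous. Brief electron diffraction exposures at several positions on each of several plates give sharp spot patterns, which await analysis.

We will index the patterns as usual and treat a single bassanite orientation across each plate as support for inheritance. No further sample preparation is needed.

Extra care is required when gypsum is heated as millimetre-sized pieces. Water apparently becomes trapped in those and recrystallizes the interior at random, although the surface looks aligned. Our plates were only a few micrometres long when heated and lay exposed to moving air, so their water had an easy exit.

Conversion is 15.6 divided by 15.7, or essentially complete. For every plate, we will assign the zone axis and confirm that the orientation agrees between positions. Routine beam checks will apply: we will exclude exposures in which weak h0l spots with odd l have faded, indicating insoluble anhydrite, and index any rings for possible CaO.

We will report the fraction of plates that diffract as single crystals. The product's c-axis is expected along gypsum [100] in the C2/c setting, but we will claim that exact relationship only if we also index plates before heating.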